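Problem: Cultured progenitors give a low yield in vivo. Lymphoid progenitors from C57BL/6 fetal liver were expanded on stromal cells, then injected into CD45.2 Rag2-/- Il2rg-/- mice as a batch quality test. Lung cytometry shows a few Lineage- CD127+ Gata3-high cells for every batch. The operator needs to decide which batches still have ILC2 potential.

Rag2-/- Il2rg-/- lungs can contain cells of this phenotype without any transfer, so even a dead batch could appear to pass. Your cultures share CD45.2 with the hosts, which leaves origin unproven.

Add ST2 and CD25, which the residual host cells lack. Set the double-positive gate so that matched, uninjected hosts are essentially empty and recipients of fresh wild-type marrow are clearly positive. Pass only batches whose absolute counts clearly exceed background. The host population is sparsely documented and does not appear in every laboratory, so measure it in your own animals.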